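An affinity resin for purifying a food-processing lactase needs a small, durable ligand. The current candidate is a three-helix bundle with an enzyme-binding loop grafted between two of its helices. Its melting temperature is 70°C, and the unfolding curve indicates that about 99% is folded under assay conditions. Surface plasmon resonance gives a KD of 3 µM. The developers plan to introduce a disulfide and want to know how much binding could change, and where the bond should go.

Include a scaffold-only disulfide joining the far ends of the loop-bearing helices, and measure its binding. The reason follows from the populations behind the sensor signal.

Let p be the folded fraction, and q the share of folded molecules that present the loop correctly. The competent fraction is f = pq. If only those molecules bind, apparent KD = intrinsic KD / (pq). With contacts unchanged, a crosslink therefore gives

KD(parent) / KD(variant) = (p′/p) × (q′/q),

where primes mark the variant. Considering folding alone caps the gain at 1/0.99, which makes a remote bond look irrelevant. However, melting does not measure q. If q were 0.02 and rose to 0.6, binding would tighten thirtyfold. Stiff helices transmit displacement along their length, so a remote bond could raise q more than an adjacent one, or could lower it.

This model has limited experimental support and cannot pick the site. Also build a junction pair and a pair from the loop to the third helix. Exclude covalent dimers, titrate all three alongside the parent, and select by affinity and off-rate.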